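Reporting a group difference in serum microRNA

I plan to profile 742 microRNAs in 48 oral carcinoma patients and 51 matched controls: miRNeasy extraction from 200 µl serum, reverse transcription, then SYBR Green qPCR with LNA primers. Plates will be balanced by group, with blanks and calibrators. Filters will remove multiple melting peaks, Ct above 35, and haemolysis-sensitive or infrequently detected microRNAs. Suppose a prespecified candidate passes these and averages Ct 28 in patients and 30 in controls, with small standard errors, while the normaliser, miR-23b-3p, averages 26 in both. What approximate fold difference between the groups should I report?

Let's subtract the normaliser first. Patients give 28 − 26 = 2 and controls give 30 − 26 = 4, so our ΔΔCt is −2. Now we ask which errors cancel.

LNA primers can favour some sequences over others, but we are comparing the same sequence with the same primers on balanced plates, so a constant bias divides out. A spurious product would have to supply about three quarters of the patient signal to create this gap, which is unlikely with clean blanks, single melting peaks and these Ct values. Efficiency does not fully cancel, but 90% efficiency still gives 1.9², or about 3.6-fold.

Could miR-23b-3p itself differ with disease or sample handling? We start with equal serum volumes and get the same Ct in both groups. A real shift would therefore have to be hidden by an opposing shift in recovery or inhibition, and nothing suggests that coincidence. The haemolysis filter also addresses the most obvious difference in sample quality.

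We should report the candidate as approximately fourfold higher in patient serum than in control serum, normalised to miR-23b-3p and assuming near-doubling per cycle. Its confidence interval comes from transforming the ΔΔCt limits in the same way.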